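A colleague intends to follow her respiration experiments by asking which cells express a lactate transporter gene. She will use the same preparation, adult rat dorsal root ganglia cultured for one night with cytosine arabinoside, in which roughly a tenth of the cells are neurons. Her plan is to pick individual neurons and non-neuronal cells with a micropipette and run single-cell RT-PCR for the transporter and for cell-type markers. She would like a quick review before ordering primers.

The design suits the question. Had she proposed isolating neurons for more flux measurements merely because they are scarce, I would have suggested first washing them out of sister wells, which leaves little respiration or acidification in this preparation. Here the goal is to locate gene expression. Cells that add little to a metabolic rate may still carry plenty of a given mRNA, and bulk lysis would combine theirs with the neurons'. Picking single cells resolves the source, and her markers will help expose contaminated picks. She should order the primers and proceed as planned.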